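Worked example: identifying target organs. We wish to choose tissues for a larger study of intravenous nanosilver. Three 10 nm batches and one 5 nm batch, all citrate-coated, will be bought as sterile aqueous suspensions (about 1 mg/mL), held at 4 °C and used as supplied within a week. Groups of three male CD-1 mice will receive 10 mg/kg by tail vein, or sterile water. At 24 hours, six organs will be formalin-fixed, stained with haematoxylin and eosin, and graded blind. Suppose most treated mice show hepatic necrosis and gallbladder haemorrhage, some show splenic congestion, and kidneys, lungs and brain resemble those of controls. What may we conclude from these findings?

We are borrowing a screen developed for soluble drugs, which assumes that the dose stays as labelled and that injury leaves visible changes. Do our particles qualify? They can aggregate or dissolve, but citrate-stabilised stocks kept cold for a week, without dilution into saline, should change little. Released silver might contribute to injury, but that still counts as toxicity of the administered material.

Could the vehicle be responsible? We inject about 10 mL/kg, and the water controls cover that volume and its hypotonicity. They omit citrate, but at a typical few millimolar we give only tens of micromoles per kilogram, far too little to explain necrosis. Sterility does not exclude endotoxin either, but we would need heavy contamination across several batches. Hepatic capture of particles followed by biliary silver excretion fits the pattern much better.

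We can conclude that the liver and gallbladder are acute target organs for these preparations and should lead the larger study. We should also keep the spleen, although congestion is nonspecific and can reflect euthanasia. Kidneys, lungs and brain showed no visible injury at this dose in males at 24 hours, which does not exclude silver deposition or later damage. These groups cannot rank sizes or separate particle effects from ion effects.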